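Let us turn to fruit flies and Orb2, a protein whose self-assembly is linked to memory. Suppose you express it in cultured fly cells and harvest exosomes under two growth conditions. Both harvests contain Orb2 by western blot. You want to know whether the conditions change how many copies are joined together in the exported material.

Most people would reach for SDD-AGE, but similar agarose smears can conceal quite different populations of dimers and trimers. Instead, tie neighboring subunits together while the vesicles are intact. Give Orb2-matched samples in PBS 15 minutes at 37°C with glutaraldehyde, starting at 0.005%. Tris comes next, then detergent, SDS-PAGE and a blot, where you compare the ladders. Choose a dose that leaves lysate containing only unassembled Orb2 monomeric. And run exosomes from those control cells as well, because soluble cargo can smear in vesicles even when the lysate looks clean.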